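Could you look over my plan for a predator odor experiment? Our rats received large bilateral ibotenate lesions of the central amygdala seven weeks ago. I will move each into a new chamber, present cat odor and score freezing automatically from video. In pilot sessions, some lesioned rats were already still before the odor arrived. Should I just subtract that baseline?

Check for seizures first, because subtraction cannot correct for episodes that come and go. Your lesions remove mostly GABAergic neurons. In mice, that loss can cause epilepsy within two months, and new surroundings seem to trigger attacks. Whether rats respond similarly needs checking.

Record synchronized video and EEG in lesioned and sham rats at home, through transfer and, above all, during the odor test. Compare freezing with and without seizures and their aftermath, ending each exclusion when the EEG recovers. Until then, avoid calling the stillness fear.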